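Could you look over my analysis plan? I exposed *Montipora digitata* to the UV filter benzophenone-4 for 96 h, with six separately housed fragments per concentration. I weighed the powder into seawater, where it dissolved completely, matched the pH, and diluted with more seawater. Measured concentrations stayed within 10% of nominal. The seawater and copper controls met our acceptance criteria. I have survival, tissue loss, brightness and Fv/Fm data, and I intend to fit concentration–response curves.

Responses in these tests come from everything added to the water, including any carrier. When that carrier is dimethylformamide, this coral can eject its digestive filaments at under 100 µL/L while the standard endpoints look normal, so a solvent control can conceal stress. Your powder went straight into seawater, which removes that concern and makes seawater the correct control.

Go ahead with your curves. Estimate the bleaching EC50 and the LC50 where the data allow, and base your conclusion on the lower. Your recoveries justify using nominal concentrations.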